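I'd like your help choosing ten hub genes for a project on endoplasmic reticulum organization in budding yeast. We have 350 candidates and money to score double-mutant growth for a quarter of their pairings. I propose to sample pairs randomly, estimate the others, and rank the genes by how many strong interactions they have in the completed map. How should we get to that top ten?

A quick ranking could mistake prediction errors for hubs, since three quarters of your scores will be rough estimates. With half or more missing, crossing a random reference panel against every gene can predict better than sampling pairs, as it does in masked yeast secretory data. Budget for 46 panel genes.

Experience across labs is mixed, so first hide 75% of a comparable dense map each way, repeatedly, and correlate imputed with hidden scores. Build your ranking on whichever design consistently predicts better, or the cheaper one if neither does.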